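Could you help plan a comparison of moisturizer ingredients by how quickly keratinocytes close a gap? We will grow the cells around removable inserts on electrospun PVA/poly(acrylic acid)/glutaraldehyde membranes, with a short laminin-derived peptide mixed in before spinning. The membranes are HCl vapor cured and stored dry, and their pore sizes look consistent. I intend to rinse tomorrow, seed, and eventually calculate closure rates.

Replace tomorrow's rinse with direct immersion in corrosive 1 M NaOH for 12 hours at room temperature. Then wash with medium until its pH stops shifting from fresh medium's. Base retains the blended peptide, whereas water or medium used first lets it escape. Your cells would then clump or detach as on unmodified PVA, making gap areas meaningless.

Before calculating area closed per hour, confirm continuous layers and better attachment after shaking than on NaOH-treated, peptide-free membranes. Retention over weeks is unestablished, so keep the assay short.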